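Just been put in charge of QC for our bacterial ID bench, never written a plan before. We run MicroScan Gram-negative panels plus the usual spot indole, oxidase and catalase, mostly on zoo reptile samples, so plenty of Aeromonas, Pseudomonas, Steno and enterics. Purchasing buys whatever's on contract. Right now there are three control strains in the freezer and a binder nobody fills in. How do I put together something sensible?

Start with one page stating what gets tested, when, by whom and what happens after a failure. Compare your three strains with the MicroScan insert's QC list and buy what's missing. Store stocks at minus 70 to 80°C and replace working cultures monthly.

Check panels and reagents with every new lot, shipment or brand, and spot tests each day of use. P. aeruginosa ATCC 27853 and E. coli ATCC 25922 cover oxidase and indole. For catalase, use S. aureus and a Streptococcus. Include a purity plate with every panel.

Have purchasing flag substitutions. Some oxidase products can read Steno as positive while standard controls pass, changing the MicroScan ID. Strains vary, so try current and replacement products against an Aeromonas and several confirmed Stenos, ideally ten. Prefer one that reads Steno negative, and keep any discordant isolate for lot checks. Recheck suspect positives with another brand, accepting those both confirm.

Replace the binder with one bench sheet you sign monthly. After failures, hold results, repeat with fresh materials and review work since the last pass. Refer unusual IDs for MALDI-TOF, since clinical databases cover reptile organisms poorly.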